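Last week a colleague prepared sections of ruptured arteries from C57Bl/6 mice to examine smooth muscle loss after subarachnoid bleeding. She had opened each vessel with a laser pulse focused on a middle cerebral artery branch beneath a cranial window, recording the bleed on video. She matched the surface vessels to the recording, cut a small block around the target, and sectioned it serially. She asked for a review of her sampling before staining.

Lesions like these form where the laser is focused, and the video records that spot. Sampling needs to start at the carotid canal when a filament is advanced from the neck, because in C57Bl/6 mice it usually appears to pierce the proximal intracranial carotid, probably at the sharp bend there. Her procedure sent nothing through that bend, so collecting the proximal carotid would not help locate these ruptures. Her small blocks are appropriate. She should confirm a breach with intact wall on both sides and proceed with staining.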